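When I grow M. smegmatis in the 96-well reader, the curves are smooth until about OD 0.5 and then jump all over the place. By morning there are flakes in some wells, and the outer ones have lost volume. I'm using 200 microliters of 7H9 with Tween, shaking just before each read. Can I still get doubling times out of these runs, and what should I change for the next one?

Yes, you can probably use the smooth part of the curves. Subtract the blank and fit ln(OD) against time over the straight stretch, roughly OD 0.05 to 0.4, covering at least two doublings. Doubling time is 0.693 divided by the slope, typically about three hours at 37°C. Exclude wells that lost volume or turned noisy early.

The jumps are almost certainly clumps crossing the light path. Shaking only before reads lets cells settle and run short of oxygen, so shake continuously and drop to 150 microliters. M. smegmatis also breaks down Tween, so replace it with 0.05% tyloxapol, or try 0.1% Tween 80 from a fresh stock. Start from a mid-log culture, let clumps settle for ten minutes, and dilute from the top to OD 0.01 to 0.02.

For evaporation, use only the inner 60 wells and fill the outer ones with sterile water. Check the lid too, since condensation also causes jumps. If your reader allows it, keep the top a degree or two warmer.

Next run, compare Tween and tyloxapol in triplicate, reading every 15 minutes, then stick with one, since detergent can affect growth rate. If flakes persist and you need the late curve, use shaken flasks and read diluted samples.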